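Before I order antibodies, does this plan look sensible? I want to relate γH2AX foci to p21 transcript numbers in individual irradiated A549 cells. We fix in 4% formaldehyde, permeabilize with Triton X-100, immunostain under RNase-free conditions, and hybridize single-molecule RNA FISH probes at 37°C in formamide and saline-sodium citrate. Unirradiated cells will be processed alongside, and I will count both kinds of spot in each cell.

Go ahead with your protocol and its usual single-label controls. Histone staining is largely lost when a FISH protocol uses methanol:acetic acid before the antibodies, because the acid extracts histones. In that situation, you would fix in methanol and finish staining before the acid, which preserves counts better than contrast or colocalization. Reports on that remedy are mixed, so it needs a methanol-only comparison. Your cells are fixed in formaldehyde and undergo no acid treatment, so this extraction does not arise. Count the foci and transcripts as planned.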